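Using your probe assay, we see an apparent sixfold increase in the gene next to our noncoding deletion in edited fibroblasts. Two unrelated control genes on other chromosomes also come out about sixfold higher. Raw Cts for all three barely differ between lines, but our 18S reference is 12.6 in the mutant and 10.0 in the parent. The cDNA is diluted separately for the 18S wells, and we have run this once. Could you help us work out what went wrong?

The increase almost certainly comes from the 18S normalisation. Its 2.6 cycle shift equals about sixfold, which accounts for all three results. With the raw target Cts unchanged, there is no evidence so far that the neighbouring gene has gone up.

The likeliest cause is the separate dilution, with the mutant cDNA ending up about six times too dilute. Make fresh dilutions of both cDNAs, using serial steps and at least 5 µl per transfer, and run 18S in triplicate beside the old dilutions if you still have them. If the gap disappears, you have your answer.

Also look at the existing amplification curves. At a Ct of 10, 18S can rise inside the baseline window and distort the call. End the baseline a couple of cycles before the rise, use one threshold for both lines, and dilute enough to bring the Cts to around 15 to 20. If the gap survives both checks, repeat the reverse transcription from equal RNA amounts with one master mix containing random primers, since oligo(dT) alone copies 18S unreliably.

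For the real comparison, I would use two references such as TBP and HPRT1, check that they are stable, and measure them from the same dilution as the target in three independent cultures. Meanwhile, normalising to your two control genes gives a provisional answer of roughly no change.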